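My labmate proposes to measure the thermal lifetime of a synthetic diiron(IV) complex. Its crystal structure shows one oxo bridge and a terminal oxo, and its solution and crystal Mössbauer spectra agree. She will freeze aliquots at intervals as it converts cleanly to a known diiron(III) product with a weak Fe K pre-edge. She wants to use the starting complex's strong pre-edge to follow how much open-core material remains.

The plan is sound. Pre-edge intensity misleads when it is asked to establish an unknown diiron(IV) topology, since an asymmetric closed core with terminal hydroxide can have a calculated area as large as an open core's. Here crystallography supplies the topology, and the Mössbauer agreement connects it to the solution. The area only has to measure the amount of an identified compound, so calculating alternative cores would add nothing to the lifetime.

She can follow the usual procedure.

1. Record the pure starting complex and the final product in the same solvent and with the same settings as the aliquots. These spectra define the two ends of the scale.

2. Hold the reaction at constant temperature, and note when each aliquot is frozen.

3. Calibrate the energy against iron foil and compare repeated scans. Move to fresh spots if the beam reduces the sample, since that would look like extra decay.

4. Normalize every spectrum to its edge jump, and fit every pre-edge with the same background treatment and energy window.

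5. Calculate the remaining fraction as f = (A − Ap)/(As − Ap), where A is the aliquot's area, As is the starting area and Ap is the product's area. This works because a normalized spectrum is the iron-weighted average of its components.

6. Confirm that the same fractions reproduce the whole near-edge region, as they should for a clean conversion.

7. Fit f against time, carrying through the uncertainties in area. If the decay is first order, use f = exp(−kt) and report the half-life as ln(2)/k, along with the temperature and solvent.

She should go ahead and use the strong pre-edge as her marker for the open-core complex.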